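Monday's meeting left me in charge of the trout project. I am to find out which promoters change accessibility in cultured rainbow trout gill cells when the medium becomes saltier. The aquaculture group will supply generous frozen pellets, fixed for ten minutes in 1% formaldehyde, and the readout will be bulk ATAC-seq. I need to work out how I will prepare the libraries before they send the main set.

Most people would reach for the normal 37 °C tagmentation and tack on a crosslink reversal. But in lightly fixed human B cells, that costs promoter signal: 55 °C gives about 1.5 times the transcription start site (TSS) enrichment, along with more mitochondrial reads. Native nuclei do worse at 55 °C, so the fixation is my reason to change. Trout cells lie outside where the gain is established, and I'll treat 55 °C as a starting point to check.

I'll request one spare pellet, fixed at room temperature and quenched with 0.125 M glycine. After washing, I'll lyse it for 3 minutes on ice in resuspension buffer with 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20, then wash the nuclei.

Each tube gets about 20,000 nuclei in 6.6 µl PBS/0.04% BSA, 10 µl 2X Omni buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5. Replicate tubes go to 37 °C and to 55 °C for 30 minutes.

Next I'll add 60 µl Buffer EB containing 0.067% SDS and 1.33 mg/ml proteinase K, and shake at 1,000 rpm for 15 hours at 65 °C. Column purification follows, then around 10 PCR cycles monitored in real time, and size selection with 0.4X then 1.5X AMPure beads.

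With about 1 million reads per library, I can compare TSS enrichment, mitochondrial fraction and fraction of reads in peaks (FRiP), using one shared peak set. I mustn't choose on FRiP alone, since it hardly moves with temperature in fixed nuclei.

I expect higher enrichment, similar FRiP and more mitochondrial reads in the hotter tubes. Provided that pattern appears and I can afford the lost reads, I'll run the whole salinity series at 55 °C.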